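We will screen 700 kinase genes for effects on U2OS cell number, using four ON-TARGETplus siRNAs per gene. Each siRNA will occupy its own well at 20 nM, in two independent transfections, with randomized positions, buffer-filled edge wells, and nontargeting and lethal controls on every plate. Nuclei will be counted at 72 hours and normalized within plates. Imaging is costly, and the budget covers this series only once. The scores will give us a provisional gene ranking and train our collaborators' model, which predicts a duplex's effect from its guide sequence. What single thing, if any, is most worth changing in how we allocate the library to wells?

I have 2,800 duplexes in duplicate, or 5,600 wells before controls, and two uses for the scores. The ranking needs several independent reagents per gene, while the model needs a phenotype attached to each guide sequence.

My first concern is seed-mediated repression, since cell number responds to many unintended targets. The ON-TARGETplus modifications reduce this without abolishing it, and repeating a transfection simply reproduces it. Pooling each gene's four duplexes would dilute individual seeds and save imaging, but it would also turn 2,800 sequence-specific measurements into 700 mixtures. For the collaborators, a reproducible seed effect is part of what they are trying to predict. For the ranking, separate wells let me see whether one duplex is driving a gene's score. So I would keep them separate.

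Could the second transfection be better spent on new sequences? Eight duplexes tested once would average away more off-target variation and give the model more examples. However, that means buying another 2,800 reagents, which goes well beyond reallocating this library. It would also remove the direct estimate of repeatability that tells the collaborators how much variation is predictable at all. Four duplexes are adequate for a ranking that is explicitly provisional.

I could instead run the second transfection at a lower dose. That might reduce off-target effects, but it would also weaken marginal knockdowns and confound dose with transfection batch, in a series I cannot repeat. Position and plate effects give me no reason to move wells either. Buffer-filled edges limit evaporation, randomization keeps related kinases from clustering, and the controls on every plate support normalization and reveal failed transfections.

The remaining risk is that some highly ranked genes owe their place to off-target effects, which is tolerable in a provisional list with the individual duplex scores visible. I would change nothing in the allocation and run the screen as planned.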